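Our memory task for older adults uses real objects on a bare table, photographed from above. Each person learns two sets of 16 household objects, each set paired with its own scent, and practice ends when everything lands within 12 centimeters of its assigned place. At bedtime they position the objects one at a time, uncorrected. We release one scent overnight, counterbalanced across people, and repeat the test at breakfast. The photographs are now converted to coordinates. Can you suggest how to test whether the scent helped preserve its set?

Compare the breakfast photographs directly with the bedtime photographs, object by object. With 12 centimeters of leeway, your participants will have gone to bed with their own approximate layouts. A scent cannot tell them where the keys really belong, so any preservation should apply to where they believed the keys belonged.

Suppose the keys lie 7 centimeters left of their assigned place at night and 7 centimeters beyond it at breakfast. They have moved nearly 10 centimeters, yet their error is unchanged. Controlling statistically for bedtime error would still treat them like keys that never moved.

Begin by setting aside apparent bedtime guesses, such as objects misplaced by more than the person's mean error plus two standard deviations. These make poor anchors. Balance the remaining scented and unscented objects on bedtime error.

Next, give each object two distances, each calculated as sqrt(Δx² + Δy²). Drift runs from its bedtime position to its breakfast position, and error runs from its assigned position to its breakfast position. Record in advance that drift is your main measure of preservation and error your secondary measure of correctness.

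With the sets combined, see whether most people have lower average drift than error. If they do not, bedtime deviations may largely reflect imprecise placing, and error is safer. Decide this before looking at the scent effect.

Then subtract each person's scented-set mean drift from their unscented-set mean and run a one-sample test against zero. A positive difference favors stabilization.

Finally, assess how much outright guessing contributes. Model breakfast positions as a mixture of a two-dimensional Gaussian and a uniform density of 1/table area, pooling people because your sets are small. Center the Gaussian first on bedtime positions and then on assigned ones. For each fit, compare the sets on the share of objects more probably belonging to the Gaussian.

Show both distances in your report. A preserved layout need not be accurate, and the evidence that drift is more sensitive remains preliminary.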